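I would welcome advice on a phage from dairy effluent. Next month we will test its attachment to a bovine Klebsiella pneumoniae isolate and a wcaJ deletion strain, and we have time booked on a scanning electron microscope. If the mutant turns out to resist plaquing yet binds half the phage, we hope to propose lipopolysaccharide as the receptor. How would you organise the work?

Most people would image the mutant, see no capsule and credit the binding to whatever lies beneath. However, K. pneumoniae K7 mutants that look nearly bare by scanning microscopy differ about tenfold in uptake of phage GH-K3, and the good binders still contain polysaccharide above 250 kDa. What the phage attaches to on those cells remains unsettled. Reports from different labs disagree, so your isolate needs its own test.

Start by adding a mutant in another capsule gene. Give each strain one phage per 100 cells at 2 × 10⁹ CFU/ml and 37°C. Titre supernatants after 10 minutes and again after 60 to catch slow binding. Keep a phage-only control, and sample the parent ahead of lysis.

Next, make hot water-phenol extracts from 10⁹ CFU of the parent and each binder. Remove protein, nucleic acid and lipopolysaccharide, then compare polymer sizes by 12% SDS-PAGE with alcian blue. Silver-stain lipopolysaccharide separately.

If heavy material persists, first see whether a capsule-specific depolymerase removes it along with the binding. Take up the lipopolysaccharide hypothesis once chemically capsule-free cells prove to bind.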